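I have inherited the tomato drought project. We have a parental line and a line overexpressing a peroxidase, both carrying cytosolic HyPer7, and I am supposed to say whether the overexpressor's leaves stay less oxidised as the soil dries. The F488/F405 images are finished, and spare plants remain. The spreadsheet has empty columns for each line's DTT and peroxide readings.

I cannot assume DTT gives a minimum. In peroxidase-overexpressing tissue it can oxidise HyPer7, which would fake drought protection. Tomato is untested to my knowledge, so I will compare 10 mM DTT with mock at three minutes in both lines, watered and dry. Wherever the ratio fails to fall, I will use cytosolic ascorbate peroxidase alone, verified against an enzyme-free control. Failing that, both lines get parental endpoints, labelled wild-type-referenced, provided their peroxide maxima agree. Extra peroxidase may suppress that maximum, in which case I will report ratios relative to parental mock.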